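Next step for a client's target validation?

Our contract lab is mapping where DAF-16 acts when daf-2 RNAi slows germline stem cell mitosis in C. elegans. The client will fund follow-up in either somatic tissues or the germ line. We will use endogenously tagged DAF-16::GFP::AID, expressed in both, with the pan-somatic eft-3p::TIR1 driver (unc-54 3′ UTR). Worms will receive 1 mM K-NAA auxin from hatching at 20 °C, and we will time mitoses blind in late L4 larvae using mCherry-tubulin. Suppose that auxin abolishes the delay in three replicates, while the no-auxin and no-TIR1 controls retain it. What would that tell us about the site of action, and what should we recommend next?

Let's line up what our worms experience from hatching. The no-TIR1 animals, given auxin, tell us that K-NAA alone doesn't remove the delay. The no-auxin animals tell us that the tag and any basal TIR1 activity leave enough DAF-16 working. Blind timing deals with scoring bias. So we could reasonably attribute the lost delay to auxin-dependent degradation of DAF-16, but none of those comparisons tells us where the degradation happened.

That part rests entirely on the driver being confined to the soma. The eft-3 promoter comes from a translation elongation factor gene and can be active in the germ line, which is why it can drive Cas9 for heritable editing. The unc-54 3′ UTR favours somatic expression, but it doesn't guarantee germline silence. TIR1 acts catalytically, so an amount too small to see could deplete a target over the whole of larval development. Results differ between labs on whether this driver does so in the germ line. Our DAF-16 carries the degron in both compartments, and auxin reaches both.

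Would that really change our reading? If DAF-16 acts within the stem cells and the driver leaks there, we would get exactly the proposed result, with both controls behaving and all three replicates agreeing. The client would then fund the wrong tissue. A germline TIR1 driver wouldn't settle this by itself, since DAF-16 could be needed in both places. Fortunately, the GFP lets us look directly, and daf-2 RNAi should help by concentrating the protein in nuclei, although we need to separate a faint germline signal from autofluorescence and the neighbouring somatic cells.

We could confidently say DAF-16 is required, but not yet where, because germline depletion is a real, unproven risk. Before the client commits, we should quantify DAF-16::GFP in late L4 germline stem cells of this strain under daf-2 RNAi, with and without the same auxin exposure, using untagged worms for background. We should recommend somatic follow-up only if the germline signal is clearly measurable and preserved.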